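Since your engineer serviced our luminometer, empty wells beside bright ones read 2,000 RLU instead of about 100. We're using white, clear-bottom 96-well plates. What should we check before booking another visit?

This looks like light leaking from neighboring wells. Clear bottoms encourage that, but if the plates haven't changed, the timing suggests that a setting or part changed during the service.

First, read a plate with one bright well surrounded by empty ones, then an entirely empty plate. A halo around the bright well confirms crosstalk, while high readings everywhere suggest gain, contamination or an external light leak. Then check these in order:

- Compare the protocol with a pre-service file, particularly plate definition, read height, and top versus bottom reading. Restore the old values or rerun height optimization, and read from the top without a lid.
- Check that any user-accessible aperture or crosstalk mask is fitted, and that crosstalk correction is still enabled if you used it before.
- See whether the bright wells also rose twentyfold. If so, check gain, integration time and attenuation, because the proportion leaking hasn't changed.
- Repeat with white backing tape or a solid white plate to see how much the clear base contributes.

Book the visit if the halo is lopsided with the correct plate definition, which suggests misalignment, or persists with the original settings. Send us both test reads and a pre-service export so the engineer can prepare. Meanwhile, use solid white plates and leave a gap between bright and dim samples.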